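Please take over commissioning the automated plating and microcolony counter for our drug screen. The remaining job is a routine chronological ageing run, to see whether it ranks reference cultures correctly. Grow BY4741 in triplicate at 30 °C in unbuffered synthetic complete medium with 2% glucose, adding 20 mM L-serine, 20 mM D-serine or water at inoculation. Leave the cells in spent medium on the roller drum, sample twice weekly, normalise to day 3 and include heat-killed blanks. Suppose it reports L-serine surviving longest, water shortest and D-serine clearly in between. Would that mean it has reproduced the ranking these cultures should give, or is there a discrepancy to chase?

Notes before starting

The order I should expect depends on what each addition does to these cells. In unbuffered synthetic medium with 2% glucose, BY4741 acidifies its surroundings and dies largely under acid stress. L-serine feeds one-carbon metabolism, and Cha1 can deaminate it to pyruvate and ammonia. At 20 mM there is enough to alter both metabolism and the spent medium, so L-serine outlasting water makes sense.

My temptation is to treat D-serine as an inert mirror image that ought to overlay water. But budding yeast has a D-serine dehydratase, Dsd1, which also yields pyruvate and ammonia, and none of this strain's four auxotrophic deletions removes it. Ammonium represses Gap1, probably restricting uptake, but the cells will sit in a large dose for weeks. D-serine can also restrain growth, which could change how they enter stationary phase. Partial protection is therefore quite reasonable, and I have no grounds for demanding a match to water. Contaminating L-serine is a poor explanation, since even one percent would supply only 0.2 mM.

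Could the counter manufacture that middle position? Carried-over D-serine might slow microcolonies enough to drop them below the size threshold, but dilution and diffusion into agar should leave very little, and missed colonies would make survival look worse. Debris counted as colonies could prop up a curve, but the heat-killed blanks would expose that, and I see no reason for it to favour one additive.

Normalisation is the other candidate. If D-serine cultures were still growing after day 3, their later survival would be inflated. However, glucose normally runs out within about a day, so the delay would have to be severe, and it would show in the counts I am already collecting. A merely lower final density divides out.

I would read L-serine, then D-serine, then water as the ranking these cultures should give, and sign off the run without further experiments. I am fairly confident, though more about the two extremes than the size of the D-serine benefit.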